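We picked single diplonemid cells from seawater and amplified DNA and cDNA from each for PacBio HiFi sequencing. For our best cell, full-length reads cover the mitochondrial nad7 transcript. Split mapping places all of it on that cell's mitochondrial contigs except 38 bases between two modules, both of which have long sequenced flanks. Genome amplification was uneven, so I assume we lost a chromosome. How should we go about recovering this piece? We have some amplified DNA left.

A split alignment ends wherever similarity runs out, which need not be where a module ends. Diplonemid mitochondria often concentrate A-to-I and C-to-U edits near junctions, and accurate long reads faithfully retain those differences. Check the flanks you have before spending more DNA.

1. Collect about 55 genomic bases beyond each match on the side facing the gap, oriented like the transcript.

2. Replace G with A and T with C in the flanks and cDNA, and advance both alignments into the gap without insertions or deletions.

3. Undo the replacement. Accept only differences where DNA A becomes cDNA G or DNA C becomes cDNA T. A fit of a few bases could be chance, and remaining junctional Ts may be added uridines.

4. If the gap closes, redraw the existing modules and record the edits. Inspect the DNA reads for variants and compare another cell of the same species if possible, since amplification introduces errors.

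If it stays open, search all contigs and raw reads in the reduced alphabet. Only then is more sequencing worthwhile, with the stretch reported as unassigned meanwhile.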